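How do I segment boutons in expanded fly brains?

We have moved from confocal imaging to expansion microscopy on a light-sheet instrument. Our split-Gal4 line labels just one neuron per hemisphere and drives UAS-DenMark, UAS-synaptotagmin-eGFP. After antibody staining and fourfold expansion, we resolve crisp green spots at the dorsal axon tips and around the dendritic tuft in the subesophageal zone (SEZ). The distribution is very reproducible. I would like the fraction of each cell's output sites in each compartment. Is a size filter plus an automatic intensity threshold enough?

Best answer: No, because those filters find green objects without establishing which cell made them. The DenMark, synaptotagmin-eGFP stock can show aberrant green SEZ labeling with unrelated drivers. If that expression is independent of Gal4, splitting Gal4 will not remove it, and finer resolution will simply give you sharper background. It can also repeat in every animal, inflating your SEZ fraction each time.

The most useful addition is a set of brains carrying only the reporter. Mate the same stock to driverless flies, then take the offspring through staining, expansion and light-sheet acquisition alongside your samples, keeping all settings equal. Run the same segmentation on both. A gel prepared without primary antibody tests nonspecific staining and cannot tell you about stray GFP expression.

Next, check any old stacks of this stock with unrelated drivers. Distrust green SEZ features that they share.

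Then image a membrane marker in your neuron separately, preferably as a single-cell clone. Step through individual planes to see whether the spots track its branches. Flattened views can place a neighbor's fibers on your cell.

Now choose the threshold from the brain-to-brain variation in the driverless samples. Retain spots that track the branches and are missing from, or clearly stronger than, the equivalent control position. Apply this dorsally too, then divide each compartment's retained count by the retained total. Avoid cropping out the SEZ, which may hold real boutons.

If the classes still overlap, switch to tagged Bruchpilot-short, with driverless samples of its own.

Pending all this, omit the fraction. Report suggested SEZ input and dorsal output, noting that the SEZ spots were left uninterpreted because of possible reporter staining. If controls match them, caption them as background and leave local output open.

This artifact has only been described qualitatively, and other insertions may differ. An empty SEZ in your controls clears your stock.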